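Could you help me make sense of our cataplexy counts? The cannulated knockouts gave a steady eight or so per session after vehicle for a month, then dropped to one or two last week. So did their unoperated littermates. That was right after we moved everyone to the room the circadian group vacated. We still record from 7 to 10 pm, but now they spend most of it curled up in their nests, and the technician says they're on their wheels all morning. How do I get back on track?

The room's lights are very likely still on the circadian group's reversed or shifted schedule. Morning running and evening nesting suggest that 7 to 10 pm now falls in the rest phase, when cataplexy is scarce. The littermates' matching drop clears the cannulas.

Check the timer today, including any cabinet timers or building overrides, and leave a light logger at cage level for 24 to 48 hours. Then choose your fix:

- If the cycle is shifted and the hours are workable, keep it and record the first three hours after the actual lights off. This is quickest, though I'd wait until two weeks after the move.

- If you need evenings, restore the old schedule and allow about a day per hour of shift, or two weeks for a full reversal.

- If the room is in constant darkness or has stray light at night, restore a clean 12:12 cycle and allow about two weeks. If you can't control the lighting, use a ventilated, light-tight cabinet or another room.

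Restart once wheel running begins near lights off for several days and two vehicle sessions give around eight episodes again. Move husbandry into the light phase too, so nobody switches lights on during their night. Flag all sessions since the move and repeat any drug tests among them. Your earlier month of data still stands.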